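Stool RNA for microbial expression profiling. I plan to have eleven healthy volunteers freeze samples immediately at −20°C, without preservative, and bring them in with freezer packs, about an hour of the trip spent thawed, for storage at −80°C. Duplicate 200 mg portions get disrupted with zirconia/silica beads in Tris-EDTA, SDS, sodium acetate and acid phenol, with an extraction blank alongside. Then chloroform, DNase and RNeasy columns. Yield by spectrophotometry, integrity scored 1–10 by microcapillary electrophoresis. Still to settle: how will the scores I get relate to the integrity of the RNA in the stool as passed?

The scores will probably understate the integrity of the RNA as passed, by an amount that varies between samples.

The hour spent thawed is the reason. Freezing without preservative damages cells, and thawing then exposes their RNA to the abundant RNases in stool. These can act within minutes, so an hour is long enough to matter even if the cold slows them. Storage at −80°C and extraction in SDS and acid phenol limit further damage but reverse none of it. Donors differ in nuclease activity, microbial composition and transport temperature, so even their ranking may change. Duplicates share the same thaw and could agree well while both are degraded, and the blank only checks contamination. Spectrophotometric yield may look fine because fragments still absorb.

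Change the collection so that samples stay frozen solid on dry ice, or have volunteers mix fresh stool into an RNA stabiliser. To size the loss, split a few fresh stools between immediate extraction and the planned freeze and thaw. Otherwise, the scores describe the RNA only as it reached extraction.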